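Why might several related cell types all receive one label? Software scores each cell's marker genes against control genes, then picks the highest-scoring identity. Poorly matched controls give some marker lists a head start in every cell. More generally, a score can be high before the property of interest contributes anything.

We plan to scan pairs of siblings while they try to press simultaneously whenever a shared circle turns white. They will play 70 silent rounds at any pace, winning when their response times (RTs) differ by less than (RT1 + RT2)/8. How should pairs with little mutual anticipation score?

This criterion may also grant a head start, which would be mistaken for the ability under test.

| Cell labelling | Game |
|---|---|
| Marker score | Win rate |
| True identity | Anticipation |
| Offset from controls | Likeness of speeded reactions |

Such pairs may score surprisingly well, because two people reacting flat out can win without coordinating. Not every lab's results agree, so compare racing and coordinating pairs in a pilot.

To weaken the shortcut, shrink fast margins gradually. For RTs in seconds, let A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. Count a win when the raw gap is under (A1 + A2)/8. Explain that responding quickly makes the game harder, and leave the formula and breakpoint unstated.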